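"The mutant isn't protected, so the gene must be essential." That is the quick reading when indole stops shielding a bacterial mutant from an antibiotic. But another indole dose can restore protection. The mutation has moved the effective dose, possibly by altering a balance between stress and defence.

Now think of enzymes that soften plant tissue. Inject them all into leaves in one neutral buffer, and one may seem useless, although in acid it turns a leaf to mush within hours. In both cases, the test partly measures how well the chosen condition suits the candidate.

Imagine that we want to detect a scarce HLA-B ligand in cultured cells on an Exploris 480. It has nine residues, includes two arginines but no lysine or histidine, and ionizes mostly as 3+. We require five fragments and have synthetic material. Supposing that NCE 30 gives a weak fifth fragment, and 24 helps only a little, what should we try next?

Both trials stay close to an inherited value, so neither tells us much about a candidate whose optimum is far away. Our ion is the mutant or the acid-loving enzyme, and collision energy is the dose or pH. Give up now and we may discard a perfectly good target.

The analogies can't tell us which way to move, but counting can. Three charges exceed two basic residues, and such ions can do best in the mid-teens, probably because a proton with no side chain to hold it promotes cleavage. Won't we get too few fragments? Not necessarily: several specific fragments can be plentiful there, while extra energy destroys long ones.

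So try 16, within an infusion series from 4 to 42 in steps of 2. Maximize the fifth-ranked fragment's absolute intensity, even if precursor survives, and confirm that it falls on both sides.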